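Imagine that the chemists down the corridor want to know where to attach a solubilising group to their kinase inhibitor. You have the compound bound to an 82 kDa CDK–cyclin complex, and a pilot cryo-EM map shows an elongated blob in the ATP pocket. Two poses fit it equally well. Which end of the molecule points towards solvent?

Your first instinct will be to collect more movies. But if the particles share one orientation, that blob is stretched by missing views, and repetition cannot supply them. Even tilting recovers only some.

So inspect the angular plot. If it clusters, refreeze 0.4 mg/mL complex with inhibitor and 200 µM of the short, lysine-rich additive peptide resembling cyclin B1's amino terminus. Experience with it is narrow, so keep a control without it. Reconstruct at least 500 movies apiece, and demand broad coverage without streaking. Only then should you collect the dataset that decides the pose.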